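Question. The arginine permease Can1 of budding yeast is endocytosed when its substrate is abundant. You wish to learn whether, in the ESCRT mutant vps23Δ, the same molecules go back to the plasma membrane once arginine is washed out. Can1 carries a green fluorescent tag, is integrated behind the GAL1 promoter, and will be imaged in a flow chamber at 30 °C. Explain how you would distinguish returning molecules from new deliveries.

Model answer. The design calls for silencing one source of surface protein in order to observe another. This works only if the means of silencing spares the second source. Otherwise both vanish together, and the empty surface is misread as evidence that the second never contributed.

A translation inhibitor is the conventional means, but it fails this requirement for another yeast permease. In vps37Δ cells, endocytosed Fur4 normally recycles well, and cycloheximide leaves it stranded inside. Since the cause is unknown, one cannot deduce that Can1 in vps23Δ will respond likewise. The cases are close enough, though, to suspect that a cycloheximide chase would underestimate Can1 recycling or miss it entirely.

The primary measurement should therefore use promoter shutoff without the drug. As starting conditions, induce for about 90 minutes in galactose and chase for 20 in glucose, extending the chase if surface signal is still rising. Keep glucose present thereafter. Add arginine until a clear internal pool forms, then wash it out in two parallel chambers, one with 0.1 mg/ml cycloheximide and one without. Image at about 3, 10, 30 and 60 minutes. Surface recovery at the expense of the internal pool in the untreated chamber would support recycling. Failure to recover only in the treated chamber would indicate that the block extends to Can1.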